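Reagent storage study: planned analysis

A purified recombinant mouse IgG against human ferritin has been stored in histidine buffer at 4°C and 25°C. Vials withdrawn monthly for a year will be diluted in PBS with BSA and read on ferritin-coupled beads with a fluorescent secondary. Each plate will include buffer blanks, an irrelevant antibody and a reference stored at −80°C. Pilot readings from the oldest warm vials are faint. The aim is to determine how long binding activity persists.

We considered whether faint readings could reflect masking by complement. That problem arises when fresh or promptly frozen serum is incubated with the beads, and it can push weak antibodies below the cutoff while strong controls stay positive. Heating serum at 56°C for 30 minutes can help, although published experience is mixed and users should verify it on split samples.

Here the antibody is purified and both stored and diluted in buffer, so no complement is present. The standard analysis will proceed with no heat treatment.

1. Each vial and the reference will be run in duplicate as twofold dilution series.
2. Blank fluorescence will be subtracted, and a four-parameter logistic curve will be fitted to the reference.
3. Readings within its working range will be interpolated, corrected for dilution and expressed as a percentage of reference activity.
4. Plates will be accepted if duplicates agree and the irrelevant antibody stays near background.

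Remaining activity will be plotted against time for each temperature. A reproducible decline will be interpreted as loss of binding activity during storage.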